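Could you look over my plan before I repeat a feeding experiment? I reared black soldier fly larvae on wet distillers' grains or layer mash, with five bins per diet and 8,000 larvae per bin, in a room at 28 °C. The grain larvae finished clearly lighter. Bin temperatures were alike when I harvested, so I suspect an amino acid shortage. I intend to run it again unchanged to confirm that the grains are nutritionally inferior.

Comparing final weights with a closing temperature check is customary, but it cannot exclude earlier overheating. One feed may heat within days and another only late, leaving bins more than 20 °C apart before they converge.

In your repeat, measure each bin's core and weigh sampled larvae every day from setup. Plot both, looking for slowed growth around any peak. If the diets' temperature histories differ, add cooled bins before blaming amino acids. For the completed run, say that earlier temperatures are unknown and either heat or nutrition could be responsible.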